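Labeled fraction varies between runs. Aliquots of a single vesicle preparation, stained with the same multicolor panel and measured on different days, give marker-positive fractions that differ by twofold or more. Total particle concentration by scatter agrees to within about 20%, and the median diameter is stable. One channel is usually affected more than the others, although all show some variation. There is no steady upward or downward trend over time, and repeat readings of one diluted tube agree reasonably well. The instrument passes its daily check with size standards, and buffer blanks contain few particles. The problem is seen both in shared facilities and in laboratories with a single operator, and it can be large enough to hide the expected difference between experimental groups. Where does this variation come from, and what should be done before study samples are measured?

The likeliest source is day-to-day variation in fluorescence sensitivity. Many vesicles carry only a few fluorophores and sit near the detection limit, so a small change in focus, alignment or threshold moves many across it. The dimmest channel suffers most, and size standards measured by scatter won't reveal the change.

Staining variation comes next, including inaccurate small volumes, nonsaturating antibody, reagent aggregates and differing amounts of free label. Titrate to a plateau, use a master mix with fixed particle input, time and temperature, and spin antibodies at about 17,000 g for 10 minutes. Include reagent-only controls, because buffer blanks miss aggregates. The third candidate is handling after staining, since labels dissociate after dilution and bleach under illumination. Fix the interval between dilution and reading, and always measure a fresh volume.

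To separate these, stain three aliquots independently on each of three days, and read them alongside dim fluorescent beads for every channel. Repeat readings of one tube only test short-term precision. If bead intensity and positive fraction move together, the instrument is responsible. If same-day stains disagree, look at pipetting and mixing. If only the days differ and the beads are steady, suspect daily reagent preparation or thawing. Reading one diluted tube at 0, 15 and 60 minutes tests timing, and single stains show whether spillover contributes to the worst channel.

Before measuring study samples, lock the settings and reagent lots, and add a daily fluorescence check, with thresholds in calibrated units where possible. Move the weakest marker to a brighter, more stable fluorophore if its positives merge with background. Freeze single-use reference vesicle aliquots, stain one with every run, and set acceptance limits in advance. A between-day CV below about 15 to 20% is a reasonable starting goal, depending on your expected effect.

Finally, balance and randomize experimental groups within each day, and include day in the analysis. If variation persists, rely on within-run comparisons, expressed relative to the reference.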